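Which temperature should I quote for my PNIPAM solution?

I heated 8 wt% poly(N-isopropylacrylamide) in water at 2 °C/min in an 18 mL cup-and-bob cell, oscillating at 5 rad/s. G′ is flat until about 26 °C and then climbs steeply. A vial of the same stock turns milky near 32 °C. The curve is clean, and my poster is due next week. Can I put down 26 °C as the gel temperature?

Best answer: Rerun fresh samples at 1, 0.5 and 0.2 °C/min, and quote the value only where slowing down no longer changes it. Your 26 °C could be too low, possibly because a sensor inside the bob warms later than the solution. That cause is unproven and experience varies between labs, so let your own series show the direction, and check with an immersed thermocouple.

Also, call that climb a pre-gel onset, since association can precede both gelling and milkiness. For the gel temperature, find where isothermal sweeps give a frequency-independent tan δ.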